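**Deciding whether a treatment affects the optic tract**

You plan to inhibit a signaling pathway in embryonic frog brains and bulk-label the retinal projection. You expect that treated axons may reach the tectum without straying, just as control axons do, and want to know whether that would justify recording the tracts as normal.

Those scores can miss a partial stall. Many axons can stop at the turn while others arrive, leaving the tract about half as wide beyond it. On blinded lateral images of all well-filled brains, divide the greatest width beyond the turn by the perpendicular width at the turn. Compare with controls, which should be near one. Inspect both widths, since spreading also shifts the ratio. A thinner onward tract with endings at the turn suggests stalling, with a later stage needed to check for delay. Measure this ratio before recording any tract as normal.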